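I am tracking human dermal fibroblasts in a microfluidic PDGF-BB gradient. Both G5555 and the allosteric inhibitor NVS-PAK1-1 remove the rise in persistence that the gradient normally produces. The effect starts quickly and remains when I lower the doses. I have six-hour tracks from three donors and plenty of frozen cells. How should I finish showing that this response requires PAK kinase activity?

Tracks like yours can arise because catalysis is needed, or because inhibited PAK lingers as a scaffold and drives enough PI3K signalling to mask the gradient. The second route would be fast, on-target and shared by both drugs, so your controls cannot exclude it.

That mechanism is still a model, and findings vary among labs. Check your cells first by comparing drug with vehicle for phospho-AKT over total AKT, spreading and cortactin rings, scoring at least 100 cells per replicate.

The key experiment compares vehicle, PAK inhibitor, 10 µM LY294002 and both, added an hour before filming, each with and without a gradient. Calculate persistence as net displacement over path length for equal durations, then subtract the no-gradient value from the gradient value.

Confirm that this response survives LY294002 alone, and that co-treatment suppresses excess signalling while PAK stays inhibited. Recovery means the response can run without PAK catalysis under PI3K inhibition. A shortfall against LY294002 alone supports your claim, though it does not prove it. Assess speed and alignment separately.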